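Maternal separation with early weaning is meant to model early-life stress in mice. Yet the pups' stress hormone rises when they eat only recovery gel, and stays near normal on moistened chow, possibly because the gel lacks protein and vitamins. A difference attributed to an organism's history may thus depend on an inadequate diet.

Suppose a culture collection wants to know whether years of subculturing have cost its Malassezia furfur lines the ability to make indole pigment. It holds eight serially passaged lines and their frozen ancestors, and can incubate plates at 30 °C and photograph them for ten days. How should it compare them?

The comparison treats low output as evidence of damage, which is safe only if the food supports full output. Passaging takes the place of separation, and the test agar that of the weaning diet. A line that had merely become more demanding could be recorded as having lost the ability.

Tween 80 agar, the traditional choice, can leave capable strains pale at up to 0.5 mg/ml tryptophan. Pigmentation depends on the strain and on carbon and inorganic sulfur, as well as nitrogen. The yeast's equivalent of chow is not simply richer food, because competing nitrogen must be kept out.

Plate each pair on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, photographing on days 4 and 8. Retest pale lines on glucose, salts and lipid agar containing sulfate, and confirm any apparent loss by LC-MS.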